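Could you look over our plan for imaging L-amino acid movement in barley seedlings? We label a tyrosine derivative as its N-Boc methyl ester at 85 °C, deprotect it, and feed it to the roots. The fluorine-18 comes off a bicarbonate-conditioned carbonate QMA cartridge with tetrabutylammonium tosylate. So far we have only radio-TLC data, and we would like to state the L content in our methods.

Your route probably gives little more than half L, because heating with base scrambles the alpha carbon. Tosylate carries base off the cartridge and scarcely improves on hydroxide. Your bicarbonate treatment adds basicity, so substitute a water rinse.

Above all, obtain the N-trityl tert-butyl precursor, which should stay almost entirely L even with hydroxide. Changing only the ester to tert-butyl helps substantially, though less. Few compounds support this advice, so confirm that racemic material resolves on a chiral column, then measure 100 × L/(L + D) from peak areas before and after labeling.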